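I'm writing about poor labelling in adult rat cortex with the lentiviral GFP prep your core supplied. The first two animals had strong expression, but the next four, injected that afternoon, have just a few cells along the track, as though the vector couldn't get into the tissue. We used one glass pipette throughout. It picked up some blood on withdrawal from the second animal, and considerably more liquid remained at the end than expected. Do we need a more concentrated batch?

You probably don't need a stronger batch. The first two animals show that the vector works, while the blood and leftover liquid strongly suggest that a clot blocked the pipette and the other four received very little.

For the next session, I'd suggest the following:

1. Use a fresh pipette for each animal, with a 30 to 40 µm opening, and replace it if blood enters.

2. Spin the vector briefly before loading, and exclude bubbles and leaks, which can also prevent delivery while the pump runs.

3. Nick the dura and let any bleeding stop before inserting the tip.

4. Expel a small droplet before and after each injection. Mark the meniscus and confirm that it moves in the brain, since the pump display only reports plunger travel.

5. Inject at 100 to 200 nL/min and wait five to ten minutes before withdrawing. If flow stops, change the pipette, because forcing it can release a damaging bolus.

Keep the vector on ice and thaw a fresh aliquot for the afternoon. If labelling is still poor despite confirmed delivery, send us an aliquot so we can check its titre.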